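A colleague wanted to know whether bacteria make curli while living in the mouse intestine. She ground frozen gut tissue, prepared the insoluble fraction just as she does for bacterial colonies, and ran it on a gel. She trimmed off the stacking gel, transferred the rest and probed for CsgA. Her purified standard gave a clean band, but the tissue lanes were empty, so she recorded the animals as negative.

Her negatives are premature. Curli in tissue can survive the single formic acid treatment used for colonies and stay in the wells, which she discarded. She should disperse the washed, SDS-insoluble pellet from 50 mg of tissue in 500 µL of 90% formic acid in a fume hood, freeze it at −80°C for 1 hour and lyophilize it for 24 hours in acid-compatible equipment. After three such rounds with fresh acid, she should blot the entire gel and look for CsgA monomer and dimer. Signal found only in the wells calls for further rounds before scoring.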